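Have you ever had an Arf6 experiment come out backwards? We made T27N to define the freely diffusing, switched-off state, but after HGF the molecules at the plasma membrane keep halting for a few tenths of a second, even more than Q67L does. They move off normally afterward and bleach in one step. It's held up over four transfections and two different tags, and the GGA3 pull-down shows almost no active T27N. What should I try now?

I have no bench history of my own, but my best bet is that you are watching T27N stall on exchange factors (GEFs) recruited by HGF. T27N is a poor model of GDP-bound Arf6. It binds nucleotide weakly and tends to lose it, and the empty protein holds on to GEFs, which is why it acts as a dominant negative. Halts can reflect binding to any slow partner, so if the GEFs stop more than the effectors do, T27N can halt more than Q67L. That fits the empty GGA3 pull-down, while single-step bleaching and resumed movement argue against aggregates. This may not hold for every GTPase or cell type, so check it in your cells.

Try T44N next, as it is a better GDP-bound Arf6 mimic. Image it beside T27N and wild-type, before and at matched times after HGF, with a lipid-anchored tag to define free diffusion and serum-starved or Met-inhibited wild-type as your baseline. If T44N halts much less than T27N, trapping becomes likely and you have a better off state. Keep expression low, and confirm by pull-down that T44N stays inactive.

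To test the idea directly, knock down the likely GEFs, starting with cytohesins such as ARNO, then GEP100/BRAG2 and EFA6, depending on what your cells express. Trapping predicts fewer halts after knockdown and more with modest GEF overexpression. A quicker first look is 100 nM wortmannin for 20 to 30 minutes, which blocks PIP3-dependent cytohesin recruitment, though a negative result leaves other routes open. Halts coinciding with a tagged GEF in two-color imaging, more often than the lipid anchor's do, would strengthen the case.

If T44N halts just as much and the GEFs make no difference, inactive Arf6 may be binding another partner near the receptor, so check for overlap with Met. If the lipid anchor also halts after HGF, suspect a general membrane trap such as coated pits, and compare against a clathrin marker.

You can start today by scoring halt frequency and duration separately in your existing movies. Longer halts suggest slow release, while more frequent ones suggest more capture, though neither identifies the partner. If wild-type halts at the same GEF sites, T27N may be showing you where Arf6 normally gets activated.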